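When does a missing signal mean that something is missing? In tadpole tails, the rod-like notochord stains well for RNA just after amputation, but poorly once healing seals it against the reagents. A gene can appear to switch off while remaining active.

Biochemists meet this when chemically modifying the inward face of a membrane transporter. Too little reagent enters the cell, so modification seems to impair binding only partly, until detergent opens the way. Both measurements confuse the target's behaviour with its accessibility.

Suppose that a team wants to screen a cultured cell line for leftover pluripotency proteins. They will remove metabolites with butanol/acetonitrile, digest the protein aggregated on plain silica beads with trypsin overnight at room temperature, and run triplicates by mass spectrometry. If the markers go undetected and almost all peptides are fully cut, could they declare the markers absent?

They too are sending a reagent into something it may not penetrate, which makes real targets disappear. Trypsin corresponds to the stain or modifying chemical, and the aggregate probably to the sealed tissue or membrane. A marker could be present yet unseen.

Tidy cutting is no assurance, because only recovered peptides are scored. The overnight method can win on that measure while identifying the fewest proteins. The team should shake the beads with heat-stable rapid trypsin, at one part to ten of protein, for 40 minutes at 60 °C. That should reveal about a quarter more proteins, though any marker still missing should be reported only as undetected.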